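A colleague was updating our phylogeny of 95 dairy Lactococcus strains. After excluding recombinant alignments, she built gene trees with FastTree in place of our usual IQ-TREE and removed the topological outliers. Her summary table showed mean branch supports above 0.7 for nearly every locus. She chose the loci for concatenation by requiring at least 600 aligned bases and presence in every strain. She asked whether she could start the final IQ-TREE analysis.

Review: She can go ahead. Replacing IQ-TREE with FastTree causes trouble when mean branch support decides which loci are kept. FastTree's SH-like values tend to sit well above IQ-TREE's SH-aLRT values, so an inherited support cutoff can let almost everything through. In that situation she would need to return to IQ-TREE in fast mode or calibrate a new cutoff against it.

Her loci, however, were chosen by length and presence across strains, and the outlier screen used topology. The support column decided nothing. Lowering every value in it would leave her with exactly the same concatenation, so there is nothing to recalibrate and no reason to rescore the genes.

She should concatenate the chosen alignments and run IQ-TREE with model selection and several independent searches, keeping the tree with the best likelihood. Her methods should state the length and presence rules and note that FastTree supplied the trees for outlier screening. Confidence in the strain groupings should come, as usual, from supports calculated in the final analysis.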